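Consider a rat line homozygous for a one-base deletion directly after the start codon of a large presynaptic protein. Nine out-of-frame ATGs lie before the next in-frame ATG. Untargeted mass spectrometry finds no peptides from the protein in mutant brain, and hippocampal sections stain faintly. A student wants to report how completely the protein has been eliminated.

**Do these data establish complete loss?** No. Such frameshifts can leave up to roughly 10% of normal protein despite intervening ATGs and undetected peptides, so the staining may be genuine.

**Which control decides?** Stain an independent gene deletion, with its locus verified and transcript absent, alongside mutant and wild type. Mutant signal exceeding this null indicates protein.

**How much remains?** Calculate (mutant − null)/(wild type − null) from mean unsaturated intensities across replicates. The 10% guide reflects only one protein, so the answer could be higher or zero.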